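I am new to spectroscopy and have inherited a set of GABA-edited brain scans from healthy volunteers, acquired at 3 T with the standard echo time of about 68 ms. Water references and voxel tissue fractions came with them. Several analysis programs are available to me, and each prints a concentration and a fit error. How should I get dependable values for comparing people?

Editing pulses aimed at GABA also affect macromolecules, so subtraction yields a 3.0 ppm peak that is only about half GABA. Another signal, of unsettled origin, appears at 3.2 ppm. A program given only metabolites may smear GABA across the whole region, which lowers its fit error while making comparisons between people worse.

Your most useful move is to see what was counted as GABA. For each program and scanner make, put the averaged spectrum, components, baseline and residual on one graph. Be wary if GABA spills over 3.2 ppm or the baseline swells beneath the main peak. Accept conspicuous residuals to avoid either.

If you can, include a 3.0 ppm macromolecule Gaussian (two protons, 14 Hz at half height) with a stiff baseline, add its amount to GABA, and look again for spillover.

Next, see whether your water-referenced values, left uncorrected for tissue, increase with grey matter fraction as they should. Bootstrap the differences between programs' Spearman correlations and drop any clear loser. This cannot prove accuracy, and with only a few dozen volunteers you should go by the graphs.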